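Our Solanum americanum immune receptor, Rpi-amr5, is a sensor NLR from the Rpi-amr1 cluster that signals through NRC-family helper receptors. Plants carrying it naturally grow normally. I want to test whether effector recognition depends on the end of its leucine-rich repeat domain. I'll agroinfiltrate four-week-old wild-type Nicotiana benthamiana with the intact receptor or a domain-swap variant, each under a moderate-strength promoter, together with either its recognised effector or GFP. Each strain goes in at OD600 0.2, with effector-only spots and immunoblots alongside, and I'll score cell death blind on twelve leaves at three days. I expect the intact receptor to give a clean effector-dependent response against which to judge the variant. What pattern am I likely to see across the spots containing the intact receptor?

A clean response requires the intact receptor to remain quiet with GFP and to activate a helper when its effector is present. Wild-type N. benthamiana supplies NRC2, NRC3 and NRC4, so a missing helper is unlikely for a sensor from this cluster. Effector toxicity would appear in the effector-only spots. A combined OD600 of 0.4 and a moderate promoter limit infiltration damage and overexpression, and three days is a reasonable interval for cell death. Receptor plus effector should therefore kill the tissue.

The same death would appear, however, if the receptor were active in this host without any effector. The only stated evidence against that is the normal growth of plants that carry it naturally. Those plants pair the sensor with S. americanum helpers and regulators, alongside which it has been selected to remain quiet. In N. benthamiana it meets diverged NRCs, and a resting sensor can trigger a mismatched partner, much as in hybrid necrosis. Moderate expression does not remove such an incompatibility, and neither immunoblots nor effector-only spots test for it.

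Only receptor plus GFP separates these possibilities. That control would reveal the problem but could not rescue the comparison, because a swap that abolished death might have altered helper activation rather than recognition.

The pattern to plan for is therefore death with the effector and a substantial risk of death with GFP as well, possibly weaker or slower. Its strength cannot be predicted from the stated facts. Infiltrate the intact receptor with GFP and with effector on a few leaves first, and proceed in wild type only if the response is effector-dependent. If both spots die, move the comparison to nrc2/3/4 knockout plants supplied with a single NRC, preferably from S. americanum, that supports death only when the effector is present.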